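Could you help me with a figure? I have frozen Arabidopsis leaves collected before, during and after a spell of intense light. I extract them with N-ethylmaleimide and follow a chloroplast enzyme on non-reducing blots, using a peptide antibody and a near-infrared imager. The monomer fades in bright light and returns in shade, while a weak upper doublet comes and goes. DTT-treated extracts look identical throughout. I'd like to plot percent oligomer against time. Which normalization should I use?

No normalization will give you that curve yet. Your imager reports antibody binding, and reversibly oxidized enzyme may stay at monomer size while becoming undetectable. Recovery in shade or with DTT fits either that or oligomerization. The precedent is a single protein, so check yours with diagonal gels.

1. Run each time point slowly in two non-reducing lanes, with ladder mixed in to trace the diagonal. Blot one directly.
2. Cut out the other and reduce it only now, after size has been recorded. Try 500 mM DTT, 65 °C and 15 minutes, adjusting the concentration until signal plateaus.
3. Set it across a fresh gel, overlay reducing buffer, run and blot.
4. At monomer height, measure the unsaturated diagonal spot, D, and all spots descended from larger species, C. Plot 100 × C/(C + D).

Confirm that dimeric 2-Cys peroxiredoxin drops below the diagonal, and compare reduced extracts with and without N-ethylmaleimide, which can itself weaken binding. Call the percentages approximate, since big oligomers enter gels poorly. Meanwhile, label your current curve "monomer immunoreactivity."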